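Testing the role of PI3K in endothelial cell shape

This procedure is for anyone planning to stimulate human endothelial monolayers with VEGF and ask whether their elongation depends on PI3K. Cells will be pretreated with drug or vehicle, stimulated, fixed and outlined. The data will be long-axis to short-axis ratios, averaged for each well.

1. Put two chemically unrelated PI3K inhibitors on the first plate, in separate wells. One alone can mislead, as is known from mouse IDG-SW3 cells, where LY294002 prevents parathyroid hormone-induced elongation and wortmannin does not. The few extra wells are worth it for endothelium too.

2. Titrate each drug. LY294002 up to 25 µM and wortmannin up to 1 µM make one suitable pairing. Look up what else each inhibits at those doses, because a common off-target could make them agree falsely.

3. Renew the wortmannin during stimulation, because it can decay in medium.

4. Measure phospho-Akt in parallel wells early on and at the time of fixation. Unchanged elongation tells you nothing about PI3K if the kinase was active for part of the run. If the signal survives or rebounds, revise the dosing before interpreting shapes.

5. Compare axis ratios at doses that keep phospho-Akt suppressed. If just one compound prevents elongation, follow up its other targets. If both prevent it, record PI3K as required.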